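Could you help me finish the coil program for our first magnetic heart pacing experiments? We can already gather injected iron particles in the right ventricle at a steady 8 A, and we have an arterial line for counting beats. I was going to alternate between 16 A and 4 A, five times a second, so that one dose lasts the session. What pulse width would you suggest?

Use 40 ms, but the crucial change is dropping that 4 A to zero. It would preserve your dose while nearly eliminating pacing, probably because particles must come loose before they can strike again.

Hold 8 A through injection and for 30–60 seconds more. Then give square 16 A pulses separated by a full 160 ms, confirming that the field disappears between them. Plan for short runs, possibly only seconds, because some iron will escape. These settings are not a proven optimum, so compare both baselines on your arterial trace after one injection, running yours first.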